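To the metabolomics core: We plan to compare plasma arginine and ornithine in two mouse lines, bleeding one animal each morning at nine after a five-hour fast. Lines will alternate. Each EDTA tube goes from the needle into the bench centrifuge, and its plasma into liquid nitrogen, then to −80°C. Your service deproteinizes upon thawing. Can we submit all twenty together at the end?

Differences in feeding would be most people's concern, but your fixed fast and bleeding time cover that.

Your schedule also makes early samples wait for later ones. Waiting distorts a measurement when the ingredients of a reaction remain together and free to react, so that the starting material dwindles and its product builds up. Mouse whole blood is such a mixture. About two hours on ice can leave arginine below 20 µM and ornithine above 150 µM, probably through arginase, even after a clean draw.

Your samples, however, will do their waiting as deep-frozen plasma. Immediate spinning and quick-freezing are exactly the handling these measurements call for, and we remove protein as soon as they thaw. Keep your schedule and send all twenty on dry ice. We will run them as one batch in random order, and you can compare the lines as usual.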